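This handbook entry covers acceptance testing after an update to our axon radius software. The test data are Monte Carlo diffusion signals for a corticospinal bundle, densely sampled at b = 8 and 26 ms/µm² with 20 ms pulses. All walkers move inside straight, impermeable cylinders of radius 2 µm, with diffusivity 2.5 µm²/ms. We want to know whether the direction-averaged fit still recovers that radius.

1. Identify what produces the signal. In living tissue, glial processes can enlarge a fitted radius without harming repeatability, which warrants comparing spherical-mean and spherical-variance radii. Here every walker is inside a cylinder, so that contamination is absent and the ordinary mean fit suffices.

2. Confirm the timing, because the formula assumes long pulses. The value of r²/D₀ is 1.6 ms, well below δ = 20 ms.

3. Average each shell over directions and divide by the unweighted signal to obtain SM. Form y = √b·SM, which removes the decay due to motion along the cylinders.

4. Evaluate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀), γ is the gyromagnetic ratio and G is the gradient amplitude. Take D₀ from the simulation settings, since it is known exactly.

5. Rerun with fresh random seeds to measure sampling error.

6. Accept the update if it recovers 2 µm within the usual tolerance, allowing for the formula's approximations. The result can be read directly as cylinder radius, so investigate larger errors in the code or simulation settings.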